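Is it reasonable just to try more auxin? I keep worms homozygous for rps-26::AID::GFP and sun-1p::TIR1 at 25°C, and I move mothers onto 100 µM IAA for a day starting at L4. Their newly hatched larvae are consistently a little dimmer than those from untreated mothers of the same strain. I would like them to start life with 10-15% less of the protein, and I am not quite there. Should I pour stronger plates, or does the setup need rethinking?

Yes, pour stronger plates. Rethinking is needed when hatchlings stay unchanged at high doses, as can happen with gld-1p::TIR1 even at 1 mM. In that case you would replace the driver first. You already have sun-1p, which acts in the germline and early embryo, and your larvae respond, so ordinary titration is right. Try 150, 250 and 350 µM for the same 24 hours. At hatching, divide background-subtracted fluorescence by body area and normalize to your untreated controls. Keep the dose that gives a ratio of 0.85-0.90.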